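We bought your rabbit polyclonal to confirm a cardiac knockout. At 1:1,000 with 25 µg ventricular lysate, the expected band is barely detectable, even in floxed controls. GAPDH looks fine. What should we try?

Sorry the signal is so weak. I'd first try 50 µg of lysate with the antibody at 1:500 overnight at 4°C. The likeliest problem is too little target for these conditions, and GAPDH is abundant enough to look fine regardless.

1. Increase sensitivity further with fresh anti-rabbit secondary and a high-sensitivity substrate. Compare 5% BSA with milk on duplicate strips, since milk weakens some antibodies. If your GAPDH antibody is mouse, it hasn't tested that secondary.
2. Improve extraction by pulverizing frozen ventricle and homogenizing in RIPA with protease inhibitors, or 2% SDS for membrane or myofilament proteins. Run some solubilized pellet to see whether you are discarding the target. For multipass membrane proteins, heat at 37°C for 30 minutes instead of boiling.
3. Check transfer at the target's size with Ponceau. Above about 150 kDa, use overnight wet transfer with 10% methanol, and below 20 kDa, use 0.2 µm membrane.

Include wild-type heart and a lysate known to express the target strongly. A strong positive with weak hearts points to abundance or extraction, while a strong wild type with weak floxed controls suggests the floxed allele reduces expression. This is uncommon, but a loxP site or cassette can disrupt splicing or transcription without Cre. If you see that pattern, sequence the insertion junctions and include wild-type controls throughout, since the deficiency may extend beyond the heart.

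If the positive control is also faint, send us the lot number and blot images so we can investigate. Meanwhile, RT-qPCR across the deleted exon can support the knockout independently.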